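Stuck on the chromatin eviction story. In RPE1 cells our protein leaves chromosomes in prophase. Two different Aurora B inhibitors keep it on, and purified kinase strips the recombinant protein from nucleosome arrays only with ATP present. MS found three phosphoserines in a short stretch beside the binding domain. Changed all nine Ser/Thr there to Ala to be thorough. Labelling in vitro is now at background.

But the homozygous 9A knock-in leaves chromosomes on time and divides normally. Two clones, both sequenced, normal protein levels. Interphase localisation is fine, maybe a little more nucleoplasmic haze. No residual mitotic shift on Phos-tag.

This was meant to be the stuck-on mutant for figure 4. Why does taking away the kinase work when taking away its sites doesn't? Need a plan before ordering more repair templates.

My first suspect is that nine substitutions beside the binding domain weakened binding, so the 9A falls off mitotic chromosomes without needing the kinase. The extra haze hints at that, though it needs testing. Changing only the three mapped serines may preserve binding and give you your stuck-on mutant.

The other serious possibility is that Aurora B evicts your protein by phosphorylating the nucleosome, as it does HP1. Both the inhibitors and your array reaction also affect H3 Ser10 and Ser28, so neither shows that your protein is the relevant substrate. Phosphorylation of the histone and your protein could also each be sufficient. Missed sites are unlikely given your labelling and Phos-tag results.

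I'd start expression constructs now for that 3A, the matching 3E and a 6A of the other residues, then do these in order:

1. Treat 9A cells with Aurora B inhibitor, alongside wild type, and image mitotic entry. If 9A stays on, it can bind and the kinase has another target. If it still leaves, suspect damaged binding.

2. Titrate wild type and all four mutants onto arrays at a few salt concentrations, then add kinase and ATP. A bypass predicts that 9A, and probably 6A, comes off at lower salt, while 3A resists eviction. The 3E should bind poorly, though mimics can fail. Normal binding followed by eviction of 9A points to the nucleosomes. Interphase FRAP will help reveal weaker binding in cells.

3. Phosphorylate the arrays and wild-type protein separately, stop the kinase with inhibitor and apyrase, and test all four treated and untreated combinations. This shows whether either modification is sufficient. Include a reaction stopped at time zero to control for kinase carryover.

4. If the arrays are responsible, rebuild them with H3 S10A, S28A and the double mutant. If 9A stays on the mutant arrays while wild type leaves, the two routes are redundant.

Order the 3A and 3E templates once 3A binds normally and resists eviction in vitro, even if some labelling remains. If H3 is the target, figure 4 becomes the histone switch, with 9A as a strong control. For a stuck-on phenotype in that case, try an inducible H2B fusion, with a binding-dead fusion alongside.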